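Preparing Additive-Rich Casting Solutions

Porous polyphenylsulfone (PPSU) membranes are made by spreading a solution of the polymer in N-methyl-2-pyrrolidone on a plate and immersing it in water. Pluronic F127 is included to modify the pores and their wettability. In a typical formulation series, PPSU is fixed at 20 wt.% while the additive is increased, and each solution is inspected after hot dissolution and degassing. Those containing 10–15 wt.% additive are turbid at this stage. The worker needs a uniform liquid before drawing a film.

The customary response is gentle warming, but heat drives these mixtures apart. They are already two-phase at 20 °C and remain so to roughly 200 °C, where the solvent boils. Mixing is instead favored by cold. After the last heated operation, take the closed vessel to about −16 °C, then let it recover to room temperature and no higher. Separation resumes slowly, leaving a clear, metastable solution that should be cast without delay on unheated equipment. Neither the minimum cold hold nor the shelf life is known, so try one night and watch a spare portion for returning turbidity.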